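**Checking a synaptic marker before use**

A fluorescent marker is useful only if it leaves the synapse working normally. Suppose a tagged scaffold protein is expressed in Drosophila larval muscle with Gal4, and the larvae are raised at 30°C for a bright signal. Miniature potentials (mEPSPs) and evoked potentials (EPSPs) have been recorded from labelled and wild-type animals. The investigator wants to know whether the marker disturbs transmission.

Answering this requires heterozygous driver-only larvae, reared alongside the others. At 30°C, a muscle driver alone can shrink mEPSPs by over a third and raise release by about half, leaving EPSPs nearly normal. Against wild type, a harmless marker would take the blame.

For each junction, calculate quantal content as mean EPSP divided by mean mEPSP. Compare driver with wild type to measure the offset, then judge the marker against the driver. Compare undriven marker with wild type to detect leak or insertion effects.

Do not require a difference from both baselines. A harmful marker that prevents compensation can return quantal content to the wild-type value while mEPSPs stay small and EPSPs fall.

Repeat any release defect at 25°C, confirming that the marker is still adequately expressed, because heat combined with impaired receptors can itself defeat compensation. Before concluding that the marker blocks homeostasis, show that a comparable receptor impairment is compensated under your conditions. Evidence for these effects is narrow, so establish the offset and temperature limit in your own stocks.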